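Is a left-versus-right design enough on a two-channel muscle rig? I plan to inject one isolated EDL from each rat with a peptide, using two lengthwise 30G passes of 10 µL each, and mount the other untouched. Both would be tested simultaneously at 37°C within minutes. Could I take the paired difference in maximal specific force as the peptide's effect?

No. Pairing removes variation between rats, but only one side gets the needle. Those two passes cost rat EDL about 30% of its maximal specific force even when nothing is delivered, so an inert peptide would look harmful.

Expect injected muscles to start near 0.7 times normal. Use some additional, time-matched pairs to compare dry passes with no treatment, which measures the procedure's cost. In your main pairs, inject the opposite EDL with vehicle, using identical passes and handling, and take peptide minus vehicle as your effect.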